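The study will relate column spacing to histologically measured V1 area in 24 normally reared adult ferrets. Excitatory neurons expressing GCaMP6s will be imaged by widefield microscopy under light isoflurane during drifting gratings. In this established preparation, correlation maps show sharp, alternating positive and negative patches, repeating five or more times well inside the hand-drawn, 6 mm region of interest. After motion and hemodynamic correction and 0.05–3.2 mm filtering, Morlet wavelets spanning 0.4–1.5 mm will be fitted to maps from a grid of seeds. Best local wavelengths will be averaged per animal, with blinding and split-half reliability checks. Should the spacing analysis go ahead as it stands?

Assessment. The main threat to this comparison would be a measurement error that changes with V1 size. Filtering is one candidate, because a narrow passband can turn noise into alternating patches with a spacing set by the filter. Here, however, the band runs from 0.05 to 3.2 mm, and ferret columns repeat at roughly 0.8 to 1 mm, far from either cutoff. So broad a filter would not generate five sharp repeats. The wavelet range also brackets the expected period comfortably, leaving room for real differences between animals.

The hand-drawn region could matter if smaller cortices contributed proportionally more edge, where wavelets are truncated or neighbouring tissue intrudes. Yet the pattern repeats at least five times well inside the boundary, which gives local fits ample support. Wavelength is read from the distance between patches, so it does not scale with the outline, and area comes independently from histology. Blinding further limits any influence of the drawing on the relationship.

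Anaesthetic depth, expression and vasculature will also vary among ferrets. The first two chiefly alter correlation strength, whereas the positions of grating-driven domains are set by cortical architecture. A shared stimulus response could swamp that structure, but would produce broadly positive maps instead of the sharp positive and negative patches observed. Vessel artefacts are reduced by the hemodynamic correction and are unlikely to mimic a regular lattice of columns.

Finally, spacing varies locally, and maps from nearby seeds are not independent. Averaging to one value per animal suits a question about whole-area size and avoids inflating the sample, while the split-half checks will show whether measurement noise is small relative to differences between animals. Twenty-four ferrets may leave a weak association unresolved, but that limits precision without biasing the spacing estimate.

None of these considerations is likely to distort the result materially. Confidence in the method is high, and the spacing analysis should go ahead as it stands.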